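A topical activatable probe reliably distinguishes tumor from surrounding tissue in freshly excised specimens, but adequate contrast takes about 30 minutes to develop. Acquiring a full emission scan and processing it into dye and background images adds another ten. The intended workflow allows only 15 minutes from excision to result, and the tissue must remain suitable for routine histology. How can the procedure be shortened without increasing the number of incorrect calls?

I would read the early rate of fluorescence increase and replace the full scan with three or four bands. Tumor may separate by slope well before it looks bright.

Choose bands from your existing scans and precompute the unmixing so processing takes seconds. Unwashed intact probe glows, so pooling can mimic a rise. If its spectrum on nonactivating tissue differs from activated probe's, keep bands that unmix it separately. Allow three minutes for handling, eight for imaging every 30 seconds, and two for reporting. Apply prewarmed probe evenly and keep the specimen moist and still at 37°C, which should preserve histology.

First truncate any existing time courses to see whether eight minutes suffices. If not, titrate the probe concentration. Then fix the thresholds and compare false positives and negatives with the original method on independent specimens, against blinded histology. Send borderline cases to frozen section, accepting that those will run late.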